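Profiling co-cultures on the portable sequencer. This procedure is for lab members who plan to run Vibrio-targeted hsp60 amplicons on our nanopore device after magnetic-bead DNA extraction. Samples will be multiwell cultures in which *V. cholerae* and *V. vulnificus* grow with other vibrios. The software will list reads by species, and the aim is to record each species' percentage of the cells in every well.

1. Prepare replicate even and uneven mixes of counted cells. Cultured *V. cholerae* and *V. vulnificus*, each at a tenth of cells, read a little over twofold high. That is established for one workflow, so ours needs checking.
2. Extract, amplify and sequence the mixes with your wells, then compare shares with counts, because extra depth cannot expose bias.
3. Never just halve those species' reads, since their second gene copy is an unconfirmed explanation.
4. Unless the mixes justify conversion, record read percentages and tag both species "possibly overestimated", so nobody assumes cell percentages.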